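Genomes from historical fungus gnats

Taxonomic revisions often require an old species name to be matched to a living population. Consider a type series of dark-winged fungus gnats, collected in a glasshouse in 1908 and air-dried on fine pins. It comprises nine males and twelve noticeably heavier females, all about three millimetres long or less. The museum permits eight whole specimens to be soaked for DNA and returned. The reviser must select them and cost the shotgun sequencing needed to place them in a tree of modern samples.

Most workers would reach first for the plumpest gnats, reasoning that more tissue makes a richer library. With minute air-dried insects, this may select the worst material. Larger bodies possibly decompose for longer before drying halts the process, and the state of the DNA appears to matter more than its original amount. Smallness is itself little obstacle, since a fly of about 1 mg can yield a good genome after one or two centuries.

Where either sex answers the question, favor the smaller, and forecast the shortfall:

Expected weak libraries = 0.1 × smaller specimens + (0.33 to 0.5) × larger specimens.

Five males and three females thus imply up to about two weak libraries, against three or four for eight females. Direct most reserve reads to the females.

The coefficients are provisional values from Drosophila, and findings are inconsistent across laboratories. Check them with a low-depth run, comparing insert length, mapped fraction and duplication by sex within the series. The guidance should not be assumed to cover detached legs, much larger insects, or specimens that were frozen, stored in ethanol or dried quickly.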